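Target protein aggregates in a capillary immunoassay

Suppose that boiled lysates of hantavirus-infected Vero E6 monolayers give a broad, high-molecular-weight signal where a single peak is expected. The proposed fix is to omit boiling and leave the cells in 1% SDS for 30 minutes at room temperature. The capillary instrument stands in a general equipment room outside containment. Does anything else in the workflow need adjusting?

**Problem.** Dropping the heat changes the inactivation procedure. Infected monolayers can retain live hantavirus after this SDS treatment. The reason is unknown, and neither the detergent's strength nor a pass against free virus makes the lysate safe.

**First thing to try.** Drain each monolayer of about 240,000 cells and give it 100 µl of 0.5% NP-40 substitute for 30 minutes at room temperature. Tula, Andes and Hantaan viruses are undetectable in Vero E6 monolayers after this treatment. Check separately that the buffer works on your instrument.

**Verification.** Apply the finished protocol to three replicates of the heaviest infected sample. Dilute out the detergent about 25,000-fold in two rounds of 100-kDa ultrafiltration, culture the retained material for 7–9 days, test the supernatant by immuno-plaque assay and passage the negatives. Require growth from both PBS-treated infected cells and lightly spiked, processed uninfected lysate.

**If any treated replicate grows virus.** Reject the protocol, try another reagent or tolerable heating, and retest. The heat needed for lysates is not established.

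Keep unboiled samples out of the equipment room until their exact preparation is validated and has biosafety approval.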